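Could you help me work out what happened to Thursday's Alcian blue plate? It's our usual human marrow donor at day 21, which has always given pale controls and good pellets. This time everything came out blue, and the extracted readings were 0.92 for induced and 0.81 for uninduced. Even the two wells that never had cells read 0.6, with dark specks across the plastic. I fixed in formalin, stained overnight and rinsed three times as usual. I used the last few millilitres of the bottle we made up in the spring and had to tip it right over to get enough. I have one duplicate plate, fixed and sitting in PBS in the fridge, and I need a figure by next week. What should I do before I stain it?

Make fresh stain before you touch the duplicate. The specks and the 0.6 in cell-free wells point strongly to precipitated dye from the bottom of the old bottle. Its pH may also have drifted, adding nonspecific staining. Your cells are probably fine.

Make your usual recipe, typically 1% Alcian blue 8GX in 0.1 M HCl. Stir well, check that the pH is about 1 and filter just before use. Test it overnight on empty wells of a spare plate, including some treated with formalin and PBS. They should rinse clear and read close to extraction solvent alone. If they don't, try new powder or a ready-made solution.

The duplicate will keep meanwhile if sealed and wet. Rinse off the PBS with water, since residual salt can precipitate the dye, then equilibrate in 0.1 M HCl for five minutes. Stain with the plate sealed against evaporation, and wash three times in 0.1 M HCl before water. If you normally work at pH 2.5, use 3% acetic acid throughout instead. If wells allow, try one induced and one uninduced well first.

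Photograph before extracting, so you have an image for the figure whatever happens. I'd leave out Thursday's readings, because that background is too large and uneven to subtract reliably.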